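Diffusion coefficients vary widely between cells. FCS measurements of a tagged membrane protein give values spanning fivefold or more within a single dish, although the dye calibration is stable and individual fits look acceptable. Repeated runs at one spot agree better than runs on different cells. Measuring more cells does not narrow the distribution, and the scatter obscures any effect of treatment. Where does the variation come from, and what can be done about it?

The variation most likely reflects real differences between cells and between membrane locations, compounded by how each spot is measured. A stable dye calibration only vouches for the optics, and repeats at one spot share the same geometry and local environment. More cells will sharpen the mean without narrowing the distribution.

The quickest diagnostic is to measure five spots in each of about ten cells, refocusing before every repeat. This separates variation due to focus, location and cell.

If spots within a cell disagree, suspect ruffles, microvilli, adhesions or nearby vesicles, and restrict measurements to flat, uniform membrane in a consistent region. If refocusing alone changes the answer, defocus is enlarging the illuminated area and lengthening the diffusion time. Focus for maximum counts per molecule, or use z-scan FCS in 100 to 200 nm steps.

If whole cells differ, plot D against particle number and molecular brightness. A trend with number suggests expression effects, such as saturated anchoring sites, and calls for a narrow, low expression window or an endogenous tag. Slow, bright particles suggest clustering. Standardize confluence, time since plating and temperature as well. A membrane-anchored GFP control helps here, since tight values for it point to your protein's biology.

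Check the acquisition too, because short runs can fit well while sampling slow motion poorly. Record for at least several hundred diffusion times, ideally a thousand, and confirm that halving the power leaves D unchanged.

Use one model throughout, with the blinking time fixed in the microsecond range. Tagged protein in intracellular membranes can add a decay near 1 ms, and a varying share of it will scatter a single-component D. Check the residuals there. If there is such a decay and it slows when you double the pinhole diameter, which blinking would not, fit slow 2D plus fast 3D diffusion and compare only the slow D.

For the treatment comparison, measure the same cells before and after, alongside a vehicle control, so that each cell's baseline cancels. Analyze log D, with spots nested within cells and cells within at least three independent experiments. If pairing is impossible, use the observed variance to set the sample size. If local variation still dominates, switch to line-scanning FCS, imaging FCS or FRAP, which average over more membrane.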